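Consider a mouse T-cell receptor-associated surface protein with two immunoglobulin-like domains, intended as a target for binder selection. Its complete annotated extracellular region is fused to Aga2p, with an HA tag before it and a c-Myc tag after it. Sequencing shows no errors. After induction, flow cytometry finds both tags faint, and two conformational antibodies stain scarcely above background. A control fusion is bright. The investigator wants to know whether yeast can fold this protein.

Data like these can arise when an insert runs past the folded domain into a short hydrophobic stretch beside the membrane. That stretch, like a retained native signal peptide, probably causes the whole fusion to aggregate and stay inside the cell, dimming even the upstream tag. One construct therefore cannot show that the fold is at fault.

Locate the end of the second domain and look for hydrophobic residues beyond it. Make a version without them, cutting at a nearby exon junction if suitable and sparing structural cysteines and needed epitopes. Use only the vector's signal peptide.

Induce both versions three times independently, and set voltages on the control. For each stain, divide the long construct's geometric mean fluorescence by the trimmed construct's. Two reduced tag ratios indicate impaired display, and a steeper drop in antibody binding suggests impaired folding as well. Continue with whichever version binds and displays best.

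This effect is documented for one protein and its mechanism is unproven, so each target needs the comparison. If the fold is also unstable, expect only partial rescue.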